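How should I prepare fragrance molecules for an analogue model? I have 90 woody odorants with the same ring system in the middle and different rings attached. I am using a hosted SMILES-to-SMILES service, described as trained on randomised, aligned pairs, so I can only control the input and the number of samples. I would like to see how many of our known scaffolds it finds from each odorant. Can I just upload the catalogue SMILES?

Best answer: Reorder them so your shared ring system comes first. These models apparently leave the front of a string alone and experiment with the rest, and catalogue strings often put a side group in front.

Shuffle each molecule's atoms in RDKit, write with canonical=False, and use _smilesAtomOutputOrder to pick a string that starts in the shared system and covers it soonest. Check that the service does not recanonicalise uploads. This hasn't been widely tested, so submit a few odorants both ways and see whether more outputs keep the centre and more known scaffolds turn up.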